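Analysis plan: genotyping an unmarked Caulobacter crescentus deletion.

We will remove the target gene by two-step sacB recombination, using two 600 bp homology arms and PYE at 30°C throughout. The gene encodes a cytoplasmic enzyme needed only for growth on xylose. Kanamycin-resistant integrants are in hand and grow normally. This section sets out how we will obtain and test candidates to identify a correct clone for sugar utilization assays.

PYE can prevent recovery of strains with altered envelope or osmotic functions, which is why OpgH depletion strains are built in M2G with inducer. Our target serves only sugar catabolism and is dispensable in PYE, so that concern does not apply.

We will counterselect on PYE with sucrose as usual and test 24 sucrose-resistant, kanamycin-sensitive colonies using primers outside the arms. Roughly half should carry the deletion, making this sample ample. A clone giving only the shorter product will be sequenced across the junction and frozen.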